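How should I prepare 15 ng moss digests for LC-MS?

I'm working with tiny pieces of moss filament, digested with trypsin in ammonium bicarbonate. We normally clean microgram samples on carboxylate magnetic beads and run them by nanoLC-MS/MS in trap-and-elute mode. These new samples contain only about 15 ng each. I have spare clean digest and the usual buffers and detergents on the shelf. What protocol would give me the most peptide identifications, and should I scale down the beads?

**Best answer**

The change that counts is putting 0.01–0.1% mixed-length polyethylene glycol (PEG) into the digest before your bead clean-up (SP2). Without a carrier, some peptides go missing, most likely by sticking to surfaces. We are all taught to keep PEG away from a spectrometer, but with a trap it can give you more identifications than skipping clean-up altogether.

Leave the SDS on the shelf. You can get away with 5% at 250 ng, but the allowance shrinks with the sample. Around 10 ng, 1% smears peaks and wipes out some three quarters of identifications.

1. Make up 2% total PEG in water, using equal amounts of the 200, 400, 600, 3000, 4000 and 8000 sizes.
2. Pipette 0.75 µL into 14.25 µL digest for 0.1%. Dilute the stock tenfold first for 0.01%.
3. Add 6 µL washed beads (50 µg/µL, 1:1 hydrophilic and hydrophobic). You needn't scale this between 10 ng and 10 µg.
4. Mix in 399 µL acetonitrile. Allow five minutes on the bench and two on the magnet, then draw off the liquid.
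5. Wash by resuspending in 500 µL acetonitrile, and repeat.
6. Elute with 54 µL of 2% acetonitrile twice, combine, and spin ten minutes at 20,000 × g.
7. Concentrate the supernatant and acidify it, including 0.001% PEG 20,000 in your final vial.

There isn't much evidence that 0.1% beats 0.01%, so try both and a zero-PEG control in triplicate against your unprocessed spare digest. Plot peak width and log2 intensity ratio against retention time. A late drop points to poor hydrophobic recovery, while wide or shifted peaks suggest leftover SDS. Settle on the least PEG that gives the full improvement, as going up to 1% can cost identifications.

Tell your instrument manager, too. Traces of PEG survive, and neither long-term effects nor benefits without a trap are established.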